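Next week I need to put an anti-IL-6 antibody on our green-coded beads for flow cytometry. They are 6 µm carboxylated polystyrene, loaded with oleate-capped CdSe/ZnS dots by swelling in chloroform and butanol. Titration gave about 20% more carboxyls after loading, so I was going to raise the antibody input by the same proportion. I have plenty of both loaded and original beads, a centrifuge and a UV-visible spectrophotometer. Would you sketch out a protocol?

Assay the green beads with a cleavable amine reporter before you commit any antibody, and drop the 20% increase. Dots introduced by swelling concentrate at the surface, where they seem to tie up carboxyls. The extra acid probably comes from oleate, which protons can reach but larger molecules cannot. You may have only about a third of the original capacity. That estimate comes from a narrow range of materials, so let your own measurement decide.

1. Set out triplicate 5 mg aliquots of green beads, original beads and beads swollen without dots. The last set shows what the solvent alone does. Add matching tubes without EDC to reveal reporter that merely sticks.
2. Activate in MES, pH 5, for one hour with EDC and sulfo-NHS in excess.
3. Exchange into phosphate, pH 8, and mix overnight with N-APPA, which attaches by the same chemistry as your antibody. Check that a higher dose does not increase the result.
4. Wash until no free reporter remains, since any carryover will count as capacity.
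5. Incubate with about 4 mM TCEP for 45 minutes to liberate 2-thiopyridone.
6. Spin out the beads, wash them twice, and combine all three supernatants. Record the volume and read at 343 nm. Keep beads out of the cuvette, because they scatter and their dots absorb.
7. Compute nmol/mg as 10⁶AV/(εlm). Here A is blank-corrected absorbance, V is the combined volume in mL, ε is 8,000 M⁻¹cm⁻¹, l is the path in cm and m is bead mass in mg.

Comparing green beads with the solvent-only set tells you what the dots cost. The green beads' own value is the most you could couple, and a bulky antibody will fall well short of it. Finish by testing several antibody inputs on those beads and choosing by IL-6 signal over background.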